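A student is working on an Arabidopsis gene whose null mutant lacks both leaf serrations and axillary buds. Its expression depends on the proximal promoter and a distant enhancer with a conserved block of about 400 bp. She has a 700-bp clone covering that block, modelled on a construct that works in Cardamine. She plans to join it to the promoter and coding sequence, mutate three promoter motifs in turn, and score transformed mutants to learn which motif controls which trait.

**1. What should she do before making the mutations?**

She should compare her clone with a fragment carrying several kilobases of native sequence around the block, both on the intact promoter. For each trait separately, she divides rescued independent transformants by all those scored. The fragment closest to wild type for both traits carries the mutation series. Success in Cardamine cannot settle this choice.

**2. Why is some rescue by the 700-bp clone not enough?**

It shows only that the fragment can work. A closely trimmed enhancer may barely support buds even while restoring serrations well. Losing a motif that merely assists bud formation could then abolish it, although a longer enhancer would sustain buds without that motif.

**3. If one mutation eliminates both traits, is the motif essential for both?**

She cannot say until she retests it with longer flanks. If buds return, the requirement depended on the construct. This precaution rests on limited evidence from Lotus NIN, so she must find a suitable length herself and edit the native motif before claiming absolute necessity.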